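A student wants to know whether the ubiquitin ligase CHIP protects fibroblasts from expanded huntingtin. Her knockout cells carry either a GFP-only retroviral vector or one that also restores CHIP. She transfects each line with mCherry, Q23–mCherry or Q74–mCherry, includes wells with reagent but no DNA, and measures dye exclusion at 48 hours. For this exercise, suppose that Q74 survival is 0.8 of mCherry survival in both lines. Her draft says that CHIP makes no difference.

Question 1. Why is her conclusion premature?

Answer. Equal ratios can rest on unequal denominators. Cells with poor protein quality control may die from expressing Q23, or even mCherry, particularly once they carry a GFP vector. Dividing by such a control removes that vulnerability from the result, along with its rescue.

Question 2. What should she calculate first?

Answer. Within each line, she should divide the viable fraction for every construct, including mCherry and Q23, by the reagent-only fraction, and inspect the raw reagent values too. If mCherry scored 0.5 in the knockout and 1.0 after rescue, Q74 would score 0.8 × 0.5 = 0.4 and 0.8 × 1.0 = 0.8. She should keep the reagent denominator and display the controls unless mCherry is near one in both lines.

Question 3. What could she then claim?

Answer. Control toxicity that vanishes with CHIP would suggest protection against general expression stress. An expansion-specific effect also requires Q74 to do worse than Q23. Evidence for toxic controls is narrow, so her own wells must settle whether they occur.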